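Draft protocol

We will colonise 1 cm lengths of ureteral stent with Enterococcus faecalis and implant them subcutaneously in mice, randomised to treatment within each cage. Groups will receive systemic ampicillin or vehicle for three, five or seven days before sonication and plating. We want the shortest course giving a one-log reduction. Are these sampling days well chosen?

Comments

Cage effects are the usual concern, but your randomisation handles them.

The schedule assumes that the agent reaches an enclosed target. Where it cannot, extra time may achieve little. Protein aggregated on beads can digest poorly even overnight, possibly because the enzyme cannot get inside.

Your stents will have no flow, and plugs of tissue and immune cells probably shelter bacteria in such lumens. You could overestimate the course needed, or find none effective. This is a suspicion for ampicillin, so settle it before fixing the days.

1. Split the stent pieces lengthwise before inoculation.
2. Implant them with the opened lumen facing down against the tissue.
3. Pilot them against intact pieces, with vehicle controls for both. Shielding should show as a smaller reduction in intact pieces.
4. Choose sampling days from the response on opened pieces.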